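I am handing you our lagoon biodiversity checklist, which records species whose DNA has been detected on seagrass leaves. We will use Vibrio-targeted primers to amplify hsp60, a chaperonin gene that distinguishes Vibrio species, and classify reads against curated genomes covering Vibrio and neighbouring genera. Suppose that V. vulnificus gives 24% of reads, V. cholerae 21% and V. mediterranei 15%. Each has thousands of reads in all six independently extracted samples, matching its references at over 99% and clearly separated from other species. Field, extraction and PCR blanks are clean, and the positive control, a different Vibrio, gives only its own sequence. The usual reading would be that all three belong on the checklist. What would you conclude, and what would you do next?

Your checklist asks only whether a species' DNA was detected on the leaves, so I tried to find a way of getting these reads without that DNA being there.

Sequencing error or chimeras could create a false species from an abundant relative. However, errors at a fraction of a percent per base change only a few positions in an amplicon of several hundred bases, and they would not keep converging on another species' reference. Chimeras are similarly implausible as a source of three clearly separated matches above 99%, each with thousands of reads in six extractions.

Misassigned sample indexes usually account for around a percent of reads or less, whereas your species contribute 15% to 24% each. Leakage or reagent contamination should also show in the blanks, where little competes with it. Those are clean from field to PCR, and the positive control is a different species giving only itself, so it cannot be the source.

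A close relative could be given the wrong name if the marker or database were too coarse. I know that V. cholerae has close neighbours such as V. mimicus, which would worry me with 16S. Here you have a discriminating gene, curated references extending beyond the genus and clear separation from other species. An undescribed relative is always conceivable, but nothing points to one, and all three species are ecologically ordinary in coastal or brackish water.

Amplification bias could well be substantial, since a 10% advantage per cycle becomes about seventeenfold over thirty cycles. That can rearrange the percentages, but it still needs a template to amplify. Likewise, DNA from dead cells or cells deposited by lagoon water is still DNA on a leaf. Neither possibility touches what your list records.

I would be very confident in the usual reading and would run no further tests for this purpose. Add V. vulnificus, V. cholerae and V. mediterranei to the checklist as detected by hsp60 sequencing in all six seagrass samples.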